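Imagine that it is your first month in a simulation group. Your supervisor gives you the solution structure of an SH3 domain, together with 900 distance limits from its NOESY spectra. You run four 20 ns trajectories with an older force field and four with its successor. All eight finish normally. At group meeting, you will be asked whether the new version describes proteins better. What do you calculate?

Most people would score the eight trajectories and run a t-test, four against four. But the spectrometer saw a whole population of molecules. A contact missing from one trajectory may be supplied by another, so separate scores exaggerate disagreement.

Build one ensemble per force field. For each proton pair, average distance to the power −p over all four runs, then raise that average to −1/p. Take p as 3 for windows up to about the tumbling time and 6 for much longer ones. Here, try both. Average the excess over the upper bounds, counting satisfied restraints as zero.

Now look at your worst offenders. Do they share a residue? One wrong assignment can decide the contest. If a correction is justified, make it for both versions and show the scores before and after.

What have you learned? Only which ensemble fits this domain. Another protein may reverse the order, and better hydrogen bonds may come with worse J-couplings. Your supervisor's question takes dozens of proteins, several metrics and a mixed-effects model, with force field fixed and protein random.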